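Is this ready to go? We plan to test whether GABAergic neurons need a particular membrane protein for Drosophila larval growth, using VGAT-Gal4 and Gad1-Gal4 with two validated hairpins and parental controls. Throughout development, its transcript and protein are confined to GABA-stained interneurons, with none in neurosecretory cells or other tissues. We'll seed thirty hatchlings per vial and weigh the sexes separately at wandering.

Crowding is the usual worry with weights, and your fixed seeding takes care of it.

I did pause at drivers standing in for a cell type, because a label shared with other cells can import their behaviour. In RB1-deficient retinal organoids, cone precursors bearing ganglion markers make the wrong cells seem to divide. Your drivers have different, only partly GABA-positive patterns, and VGAT-Gal4 also reaches the insulin-producing cells, so with a widespread gene they could shrink larvae by separate routes.

For that to happen, though, the extra cells must contain something for the hairpin to remove. Your transcript occurs only in GABA-positive interneurons. Insulin-producing cells are neurosecretory and lack it, so any on-target effect must begin in the intended class. Set up the crosses as written, and interpret a size change with both hairpins as a requirement in those interneurons.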